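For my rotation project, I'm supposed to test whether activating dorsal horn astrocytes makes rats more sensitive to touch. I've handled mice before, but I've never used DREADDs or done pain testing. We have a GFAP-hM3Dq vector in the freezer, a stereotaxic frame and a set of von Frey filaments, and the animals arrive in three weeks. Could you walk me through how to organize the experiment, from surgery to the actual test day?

Plan on about six weeks from the animals' arrival: one to acclimate, one for baselines and surgery, and four for expression. Use the next three weeks to confirm protocol approval, arrange rat surgery, injection and von Frey training, and obtain CNO (the DREADD activator), a GFAP-mCherry control vector, spinal clamps and mesh-floored chambers. Eight to ten rats per vector is a reasonable start, ideally after a small targeting pilot.

Under isoflurane, with approved analgesia, clamp the spine and expose the L4 to L5 cord, which lies under vertebrae T13 to L1. Make two injections on one side, each about 500 nL at 100 nL per minute, roughly 0.5 to 0.7 mm lateral and 0.3 to 0.5 mm deep. Wait five minutes before withdrawing. Practice with dye in cadavers first, because targeting is the hardest part.

In the final week, habituate the rats for three days and repeat baselines. On test day, allow 30 minutes to settle, then measure plantar thresholds by the up-down method with 0.4 to 15 g filaments, avoiding moments of walking or grooming. Give coded CNO (1 to 3 mg/kg i.p.) or vehicle and retest at 30, 60, 120 and 240 minutes. Inject the rats awake and let them move freely right away. Anesthetizing them for this injection can prevent the hypersensitivity, probably because it needs touch and movement input in the first minutes. Swap treatments several days later.

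Finally, confirm placement and astrocyte specificity with GFAP and NeuN staining. You're looking for a threshold drop only in hM3Dq rats given CNO.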